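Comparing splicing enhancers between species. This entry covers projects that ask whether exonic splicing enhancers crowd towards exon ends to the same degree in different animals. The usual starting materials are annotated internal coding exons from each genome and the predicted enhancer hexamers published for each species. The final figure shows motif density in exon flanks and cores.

Each species comes with a separate prediction, so differences between lists can masquerade as differences between animals. Vet every list before scanning.

1. Compare the base composition of shared and species-specific hexamers with coding sequence. Many verified enhancers are A-rich and C-poor, whereas most zebrafish RESCUE-ESE hexamers are the opposite.
2. Trim exons to whole codons and halve them to prevent double counting. At each end, regress amino acid frequencies on distance over codons 2 to 34, splitting leucine, arginine and serine into twofold and fourfold blocks. This gives a reference independent of motifs.
3. Count each group's codons in all hexamer frames. Score (observed − expected) / standard deviation against random sets drawn at genomic codon frequencies, which allows for common codons.
4. Rank-correlate scores with slopes. Expect a negative value, because enhancers should favour what boundaries favour.
5. If slopes agree between species but one list has odd composition and a positive correlation, scan everything with both the shared and human sets, retesting each first. Dividing by core density cannot repair reversed enrichment.

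Report suspect motifs separately, since some may be real.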